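Seeing abundant viral reads from a culture-adapted control, a hurried sequencer might conclude that the preparation removes host material well. Field isolates of the same bird virus can yield a tenth as much or less, possibly because they contain less virus. A favourable control describes itself, and plans built on it overestimate what ordinary samples deliver.

Exercise.

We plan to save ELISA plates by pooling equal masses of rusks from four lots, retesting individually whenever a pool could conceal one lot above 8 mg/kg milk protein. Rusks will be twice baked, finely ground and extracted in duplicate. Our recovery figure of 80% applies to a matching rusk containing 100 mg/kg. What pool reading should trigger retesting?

Solution. One lot at the limit gives a pool of 2 mg/kg, suggesting a trigger of 1.6. But that uses a yield from abundant material to predict one from scarce material, and assumes that the two behave alike. The rich rusk stands where the adapted virus stood. If recovery is really 40%, the pool reads 0.8 and the offending lot escapes.

That is plausible, since recovery of egg from cookies can go from about 80% at high content to 35–40% at a few mg/kg, with no loss of agreement between replicates. The cause is unknown, so we can assume neither the same decline for milk nor a cleanup that would cure it.

Set the trigger by measurement. Bake rusks with milk added to give 0, 4, 8, 16 and 40 mg/kg by finished weight, and blend each with three parts of blank, as in real pooling. Extract these several times. Put the trigger below the reading of the pool made from the 8 mg/kg rusk by more than the measurement uncertainty. If that pool cannot be distinguished from blank, test lots individually.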